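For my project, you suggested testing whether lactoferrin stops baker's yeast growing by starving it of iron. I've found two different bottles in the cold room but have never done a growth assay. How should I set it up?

Compare growth with and without lactoferrin, then see whether iron restores it.

1. Test both bottles, unless one is labelled holo (already iron-saturated). Even with little bound iron, pure, intact lactoferrin can be roughly tenfold weaker than dairy powder, possibly because it has fewer antifungal fragments. Filter-sterilise a 10 mg/ml stock of each in water.
2. Grow yeast overnight, wash, and dilute to OD600 0.01 in low-iron synthetic medium buffered to pH 6, because acid weakens iron binding.
3. Set up triplicate 200 µl wells with 0, 0.01, 0.03, 0.1, 0.3 and 1 mg/ml lactoferrin, each with and without 100 µM fresh ferric chloride. Include matching cell-free blanks.
4. Incubate at 30 °C, then resuspend and read OD600 at 24 and 48 hours.

Inhibition that iron reverses supports starvation without proving it. Confirm it on three separate days. If nothing is inhibited, try less iron in the medium. If the bottles differ, compare their iron saturation and look for fragments by SDS-PAGE at 2 and 100 µg per lane.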